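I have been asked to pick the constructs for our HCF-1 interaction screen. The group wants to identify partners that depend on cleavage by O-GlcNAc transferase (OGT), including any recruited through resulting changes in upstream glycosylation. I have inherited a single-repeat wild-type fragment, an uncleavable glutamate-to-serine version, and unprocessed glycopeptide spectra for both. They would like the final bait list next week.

Before choosing baits, I need to know whether any sugar difference really comes from cleavage. The serine mutant still docks OGT and holds the cofactor-loaded enzyme more tightly, probably keeping it from the upstream region. A sugar-dependent partner could vanish from that bait, and I would mislabel it as cleavage-dependent.

My main uncleavable bait will therefore keep glutamate 10 and lose docking, with alanines replacing repeat threonines 17, 19, 21 and 22. A repeat deletion will back it up. OGT can still reach the upstream region independently.

I'll confirm that both resist cutting, then profile one upstream peptide across all mutants and the separated wild-type precursor and product. Each glycoform gets divided by the peptide's total signal, counting unmodified peptide. If only the serine version drops, that is an artifact. Its expected size is uncertain, so I need replicates.

I'll shortlist partners only when the docking mutant and deletion both differ from wild type. Even those need follow-up, since they might depend on OGT binding the repeat.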